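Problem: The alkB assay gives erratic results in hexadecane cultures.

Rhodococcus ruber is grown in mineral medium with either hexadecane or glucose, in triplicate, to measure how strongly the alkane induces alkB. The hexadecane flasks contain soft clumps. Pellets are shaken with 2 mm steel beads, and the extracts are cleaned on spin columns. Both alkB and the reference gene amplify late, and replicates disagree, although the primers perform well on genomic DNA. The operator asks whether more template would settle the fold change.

Likely cause: The RNA is probably scarce or fragmented, and loading more will not make the comparison trustworthy. Steel beads open this waxy organism inconsistently and seem to shear what they release. Run the extracts on a gel to confirm. Do not shake harder, add guanidinium or resort to freezing and thawing.

Fix: Replace the beads with concentrated lysozyme and keep the columns. Although a few mg/mL for a few minutes may do nothing, the full treatment succeeds in well over nine preparations out of ten.

1. Spin down fresh culture to obtain about 10 mg of wet cells, and remove every trace of liquid.
2. Leave the soft hexadecane clumps unwashed. Only compact aggregates from fatty substrates need 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl.
3. Mix the pellet into 100 µL of 40 mg/mL lysozyme. Allow one hour at 37 °C, and add no SDS.
4. Pipette in the silica kit's lysis buffer and proceed through the column. Do not switch to TRIzol, which performs badly after lysozyme.
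5. Remove DNA with DNase, and verify its removal in reactions without reverse transcriptase.

Confirmation: A 50 µL eluate should contain roughly 100–500 ng/µL, with A260/280 exceeding 1.8 and A260/230 reaching 2.0. Both ribosomal bands should be crisp, with 23S about 1.4–1.5 times as intense as 16S. A smear, or a 23S band no brighter than 16S, points to degradation.

Prevention: Practise on both carbon sources to estimate the usable fraction, p. Assuming independent losses, four flasks secure a triplicate with probability p⁴ + 4p³(1 − p), or about 95% at p = 0.9. Use five flasks when p is around 0.8.

Limits: The method has been checked in only one laboratory, with integrity judged on gels. A large alkB response should remain detectable, but the incubation could distort a weak or fleeting one. In that case, compare with cells stabilized at collection.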